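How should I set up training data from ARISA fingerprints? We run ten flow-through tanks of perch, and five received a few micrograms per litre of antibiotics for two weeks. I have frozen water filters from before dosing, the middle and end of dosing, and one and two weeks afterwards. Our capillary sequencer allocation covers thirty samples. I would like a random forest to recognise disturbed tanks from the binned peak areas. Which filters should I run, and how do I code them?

Best answer: Tank water has a potentially short memory for antibiotics, probably because exchange carries away both drugs and suspended bacteria. Its community can look like control water within a week of washout while fish skin remains altered. At low doses, the shift can also take two weeks to become clear. Fingerprints sample that same community, so coding everything after the first dose as positive risks filling your positive class with normal profiles. The forest would probably compensate by memorising tanks and raising false alarms.

Keep all the filters frozen, and run the ten from the last dosing day first. Run the baseline next. Use the remaining ten slots for washout if you want to test fading, or mid-dosing if you want early warning.

Code controls and baselines as undisturbed. Treated end-of-dosing samples are positives pending confirmation, mid-dosing samples are uncertain, and both washout dates start as “no detectable disturbance”. Record who was dosed in a separate field.

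Now comes the step that matters most. Set aside one tank per group, and let the remaining water decide the labels. Convert peak areas to proportions using a consistent detection threshold, which takes the place of equalising read depth. Calculate Bray–Curtis dissimilarities and run PERMANOVA separately for each date against that day's controls, since untreated tanks change too. Accept a set as disturbed only when treated-to-control distances exceed control-to-control and baseline distances. Drop unclear sets from training.

Permute whole tanks, and keep four per group, because three cannot give p below 0.1. Read R² too, remembering that chance alone averages 1/(n−1), or one seventh here.

Finally, see whether the held-out treated tank's score climbs and then falls relative to its control. These timings come from sparse sequencing evidence, and fingerprints may miss subtle shifts, so a negative establishes neither fully recovered water nor recovered perch.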